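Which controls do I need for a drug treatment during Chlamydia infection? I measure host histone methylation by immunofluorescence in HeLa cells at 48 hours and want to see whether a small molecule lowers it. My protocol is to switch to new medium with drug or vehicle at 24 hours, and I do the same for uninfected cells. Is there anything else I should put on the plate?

Add infected wells that you leave completely alone, with matching uninfected wells. New medium at 24 hours partly suppresses the later hypermethylation, so your vehicle comparison is fair but starts from a diminished signal. Only untouched wells expose this.

Ideally, skip the switch too. Take about 100 µL from each well, mix in concentrated drug or solvent, return it, and rock. Include fresh-medium-only wells to measure the feeding effect. This dosing approach has not been directly validated against replacement, so check that vehicle wells resemble untouched ones before judging the drug.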